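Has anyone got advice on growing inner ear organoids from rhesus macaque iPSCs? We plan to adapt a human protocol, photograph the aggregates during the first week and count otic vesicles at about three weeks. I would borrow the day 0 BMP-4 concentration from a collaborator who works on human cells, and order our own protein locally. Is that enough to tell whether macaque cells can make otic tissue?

A failure could simply mean the wrong dose. In human inner ear organoids, healthy lines can share one BMP-4 dose, but a different lot or supplier is said to shift it as far as sixteenfold. Begin with none and a doubling series spanning 0.625 to 20 ng/mL, then measure the outer epithelium on day 3. The human benchmark of roughly 36 µm gives mixed results across labs and is unproven in macaques, so use it only for orientation. Stain all groups around day 21 for CDH1, TFAP2A and SOX10, and take forward the dose that most often yields otic vesicles.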